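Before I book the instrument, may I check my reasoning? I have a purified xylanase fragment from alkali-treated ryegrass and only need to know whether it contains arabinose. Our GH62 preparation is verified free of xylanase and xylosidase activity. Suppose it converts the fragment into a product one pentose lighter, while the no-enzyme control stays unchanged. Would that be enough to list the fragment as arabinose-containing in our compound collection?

Yes, that would be enough. GH62 removes arabinofuranose side chains, your preparation lacks the activities that would remove xylose, and the control excludes spontaneous breakdown. The lost pentose would therefore be arabinose.

The result that needs more care is a fragment that does not change. In grass xylan fragments, at least one GH62 leaves arabinoses attached when they sit side by side, so a failed digest cannot establish their absence. Labs differ on this behaviour, and someone facing a resistant peak should try GH51 on another aliquot and check both enzymes against known fragments. Your conclusion would rest on successful cleavage. An enzyme's failure to remove some arabinoses casts no doubt on one that it does remove, and you are making no claim about their total number or spacing.

Run the GH62 digest and its control under your normal conditions, and acquire both spectra in the same session. If you see the conversion you describe, enter the fragment in the collection as arabinose-containing.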